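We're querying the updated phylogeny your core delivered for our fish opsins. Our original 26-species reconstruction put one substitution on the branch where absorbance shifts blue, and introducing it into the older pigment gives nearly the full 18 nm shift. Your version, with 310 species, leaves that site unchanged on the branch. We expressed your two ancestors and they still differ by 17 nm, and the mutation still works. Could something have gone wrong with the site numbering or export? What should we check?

Possibly, but more likely the substitution was dated too early. With few species, later independent gains of a residue can be reconstructed as one ancient change. The mutation would still work, and the ancestors could still differ in absorbance through other sites, so your measurements stand either way.

Rule out numbering first, because adding species usually shifts alignment columns. Align the two new ancestors you expressed with your original pair and bovine rhodopsin, then locate the site by its flanking residues. The retinal-binding lysine, bovine position 296, is a handy anchor. If the new ancestors differ there, check whether the report uses alignment columns, trimmed columns or ungapped positions, and convert everything to bovine numbering. Also confirm that the report and constructs refer to the same nodes, identified by their descendant species and with the same rooting.

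If both carry the same residue, compare them with the raw posterior probabilities at those nodes. A mismatch means the export should be regenerated. Otherwise, map the site across all 310 species. Suspect convergence if early-branching descendants lack the blue-shifting residue while separate nested clades carry it. Subsample to see whether its placement stabilizes as species are added, and test any alternative residue with a probability above about 0.2.

With that site unchanged, other differences must produce your 17 nm shift. Swap those between the new ancestors, singly and in combination, starting nearest the retinal with those retained in most descendants. Name a likely historical cause only when both its placement and effect hold. For now, describe the original substitution as sufficient to shift absorbance, with its timing dependent on sampling.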